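Seeing few neurons in a metal-stained slab of human brain, you might decide that the donor had lost them. But unfixed, thawed tissue digests itself in a warm staining bath, probably before the salts penetrate. Staining in ice water preserves many more.

Seeing little paired protein in a fresh purification, you might decide that little is obtainable. Yet some proteins pair gradually over days in the refrigerator, and waiting yields much more. Each observation catches a changing sample at one moment, and is mistaken for a fixed property.

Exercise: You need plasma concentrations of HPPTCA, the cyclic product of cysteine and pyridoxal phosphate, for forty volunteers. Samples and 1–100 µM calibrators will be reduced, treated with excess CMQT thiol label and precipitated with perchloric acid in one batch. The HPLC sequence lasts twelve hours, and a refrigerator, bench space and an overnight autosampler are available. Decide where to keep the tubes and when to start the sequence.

Solution: Analyte and unconsumed reagent will share a tube for anything from minutes to half a day. If they are still reacting, each injection will capture a different stage. Unlabelled HPPTCA is the starting form, like intact tissue or unpaired protein, and its labelled derivative is the later one. Early samples would read low, and early calibrators would inflate everything after them. Because you measure the later form, borrow the protein chemist's patience and leave the histologist's ice alone.

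The timing cannot be deduced from either case. CMQT labels HPPTCA slowly after acidification, probably as acid unlocks the ring, and the peak rises for about five hours at room temperature. It then holds for at least 48 hours, and cysteine barely changes throughout. Leave every acidified tube on the bench for five hours, with no neutralisation or clean-up. Spin at 12,000 × g for ten minutes at 4 °C, and run the supernatants overnight from a room-temperature autosampler.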